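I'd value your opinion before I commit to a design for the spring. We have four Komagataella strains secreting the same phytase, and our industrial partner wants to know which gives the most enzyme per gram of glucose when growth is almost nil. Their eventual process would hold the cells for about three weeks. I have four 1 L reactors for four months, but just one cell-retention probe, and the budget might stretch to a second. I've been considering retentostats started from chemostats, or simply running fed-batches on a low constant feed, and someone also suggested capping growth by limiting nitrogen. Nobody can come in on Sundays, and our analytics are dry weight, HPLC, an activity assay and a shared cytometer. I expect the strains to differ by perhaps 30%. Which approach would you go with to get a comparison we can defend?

I would run glucose-limited fed-batches on a low constant feed, with all four strains side by side, three times over. As biomass accumulates, maintenance takes more of the glucose and growth approaches zero, much as in a retentostat. Three rounds of four to five weeks fit your schedule, whereas even two probes would give you only about six runs in total.

Start with 0.6 L, batch to about 20 g/L dry weight, and feed 300 g/L glucose at 0.6 mL/h. That adds about 300 mL over three weeks and should bring growth down to around 0.001/h. Supply enough nitrogen, trace elements and biotin for 50 g/L biomass, and hold pH 5, your partner's temperature and dissolved oxygen above 30%. Test the pumps at this flow beforehand, humidify the air, and put the feed bottles on balances. With automatic antifoam and a remote alarm, Sundays need no attention.

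Sample three times a week for dry weight, activity, HPLC and propidium iodide viability. Calculate total activity gained per gram of glucose consumed, correcting for cell volume and sample removal. Agree in advance on a comparison window, say days 10 to 21, so that enzyme made during faster growth doesn't decide the ranking, and report each strain's actual growth rate alongside it.

Use fresh inocula, rotate strains between reactors, and treat each round as a statistical block. Triplicates should resolve a 30% difference if variation between runs stays below about 10%, though close strains may tie. Include a frozen phytase standard in every assay, and incubate some cell-free supernatant at process temperature to check enzyme stability.

Retentostats are better if the partner will use perfusion or the phytase degrades in the broth. In that case, use your existing probe to confirm the best two afterwards. Give both the same chemostat phase, about seven volume changes at 0.025/h, and inoculate the second later so it isn't left waiting for the probe, since extra days in a slow chemostat can raise maintenance and lower viability during retention. I would choose nitrogen limitation only if their process does, since it restricts protein synthesis and can waste glucose. Spend the second probe's budget on good low-flow pumps.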